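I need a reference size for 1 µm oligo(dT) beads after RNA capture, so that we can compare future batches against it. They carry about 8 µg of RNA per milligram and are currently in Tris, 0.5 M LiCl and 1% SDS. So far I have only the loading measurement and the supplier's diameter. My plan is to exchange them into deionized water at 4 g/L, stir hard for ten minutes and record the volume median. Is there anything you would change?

Keep them in their present buffer. At that concentration, water can turn loaded beads into agglomerates of around 6 µm before your ten minutes are up, and hard stirring will not prevent it. With LiCl and SDS they remain close to 1.1 µm, contrary to what salt screening alone suggests.

Probe-sonicate for one minute at about 50 kW/m³ in 0.4 L, then size immediately and every five minutes while stirring. Other bead products may differ, so accept the reference once the median holds steady and microscopy shows individual beads.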